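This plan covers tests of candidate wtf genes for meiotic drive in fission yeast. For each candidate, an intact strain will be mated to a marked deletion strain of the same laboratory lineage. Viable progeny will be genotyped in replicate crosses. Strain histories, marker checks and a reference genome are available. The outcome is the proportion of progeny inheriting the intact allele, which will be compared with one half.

No cross will begin until the candidate's nearest paralogs have been sequenced in both parental stocks. Lineage records are insufficient because routine crossing can convert a paralog into a suppressor, pulling transmission toward one half.

Paralogs will be prioritized by protein similarity to the candidate's poison, with close antidote-only genes first and imperfect matches retained. These loci and the target will be amplified from unique flanks and fully Sanger-sequenced, since product size cannot reveal substitutions. Alignments to the reference, the other parent and the candidate will be checked for transferred tracts, repeat differences and C-terminal changes.

A suspect stock will be replaced, or the locus removed from both parents. Because laboratory evidence is limited to one event and sequence only suggests function, crosses with and without the allele will decide whether it suppresses.

The primary estimate will be transmission T in suppressor-free crosses, with a confidence interval and the killed fraction k = 2 − 1/T. Unrelated suppressors would escape this screen, so candidates showing no drive will be retested as single integrated copies in a divergent isolate, alongside an empty-vector control.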